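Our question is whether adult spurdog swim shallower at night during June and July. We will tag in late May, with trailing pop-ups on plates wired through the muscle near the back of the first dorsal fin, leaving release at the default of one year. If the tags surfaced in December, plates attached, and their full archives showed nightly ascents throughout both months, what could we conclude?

Best answer: Your mount puts a prolonged strain on soft tissue, which can let wires wander through it and cut a record short. In spurdog this can happen at around six or seven months, probably owing to drag, and December tags with their plates on would fit. Anyone needing the whole year should run the front wire through the cartilage at the base of the first dorsal spine.

To spoil an answer, however, shedding has to remove some of the period being asked about. Yours ends in July, months before the tags would come off, and the archives would cover all of it. You could conclude that these sharks swam shallower at night in June and July. Keep your attachment and compare day and night depths as usual.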